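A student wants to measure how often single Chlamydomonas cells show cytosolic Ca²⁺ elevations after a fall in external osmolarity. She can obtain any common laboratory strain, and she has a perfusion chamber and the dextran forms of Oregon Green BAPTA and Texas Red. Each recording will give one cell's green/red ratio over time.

1. Would a wall-deficient strain improve her chances?

No. Expect little or nothing from it, but spikes in at least half of walled cells. Support for this is limited, so she should confirm it side by side.

2. Could salt responsiveness guide her choice?

No. Wall-deficient cells can be the better salt responders, because sensitivity depends on the stimulus.

3. How should she evoke and detect spikes?

She should switch walled cells rapidly into water containing 50 µM CaCl₂. Peaks are small, so she should require just 3% above baseline for two consecutive frames, checking against unstimulated traces.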